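Size-exclusion chromatography is meant to tell me how many subunits a protein has. I read today that shape and dissociation also affect elution, so a six-part assembly can emerge where four parts are expected and seem to confirm a crystal structure.

My other reading concerned blots of gasdermin D, a cell-death protein. Two fragments can travel almost together, though just one matches the pore-forming form, and pooling them exaggerates activation. In both accounts, arriving at the right place gets mistaken for being the right molecule.

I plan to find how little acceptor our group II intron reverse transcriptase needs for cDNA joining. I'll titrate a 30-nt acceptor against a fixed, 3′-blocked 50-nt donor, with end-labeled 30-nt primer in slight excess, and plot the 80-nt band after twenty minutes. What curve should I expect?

My 80-nt position is like that elution volume, and my band could be pooled like those fragments. I expect the curve may level off above zero as acceptor dwindles, making tiny amounts look sufficient. Unlike the blot's doublet, my products may be exactly equal in length.

The enzyme can jump into another donor or onto its blocked end, and free primer seems to initiate at template ends: 30 plus 50 also makes 80. Subtracting the zero-acceptor lane is only approximate, because the templates compete. I'll sequence the longer bands across the titration, using acceptor-independent amplification, and plot only the share in which a completed donor copy continues into acceptor.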